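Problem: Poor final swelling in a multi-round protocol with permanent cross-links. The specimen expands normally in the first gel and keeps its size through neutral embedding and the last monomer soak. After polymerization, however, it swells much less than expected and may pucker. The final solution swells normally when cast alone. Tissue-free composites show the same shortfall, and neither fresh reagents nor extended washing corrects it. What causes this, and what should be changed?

The earlier networks are most likely restraining the final gel, and uneven restraint causes puckering. Their cross-links resist stretching, and bis that reacted at only one end leaves attached vinyl groups that can bond the networks together. Test these changes in tissue-free composites, measuring each stage:

1. Consume those groups in the expanded first gel, and again after neutral embedding, with 0.2% APS and 0.2% TEMED in monomer-free water for 2.5 hours at 37 °C. Wash out the initiator in water, 30 minutes at 37 °C and 30 at room temperature. The gain is uncertain, so include an unquenched control.
2. If needed, cut the neutral gel's bis to a half and a quarter, keeping the lowest level that holds the expanded size.
3. If swelling remains poor, lower the first gel's bis too, accepting a softer gel.
4. If these fail, use cleavable DHEBA in the first two gels and dissolve them with 0.2 M NaOH for about an hour after casting the final bis gel. Ensure that labels or proteins are anchored to that final network.

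If only thin composites swell properly, suspect uneven polymerization and lengthen the cold monomer soak. Confirm the best recipe with tissue, checking that fluorescent labels survive.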